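Can waiting longer make an effect harder to see? Biologists hunting for genes that push stem cells to specialize find that it can. The strongest genes work within a day, but the cells they transform grow poorly. Several days later, those cells may be too scarce among their multiplying neighbors to register.

Immunologists can lose a result by waiting, too. They compare T cell receptors using a surface protein that builds up after stimulation. Because the buildup levels off, a feeble receptor that trails at four hours may look equal overnight. In each case, the system keeps moving and covers its tracks.

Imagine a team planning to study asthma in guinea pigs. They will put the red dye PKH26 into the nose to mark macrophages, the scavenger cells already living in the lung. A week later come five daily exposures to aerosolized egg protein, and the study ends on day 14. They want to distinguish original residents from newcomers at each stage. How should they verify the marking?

This experiment also has a burst of activity followed by time to settle. Wrongly marked cells could dwindle like the transformed stem cells, leaving exposed and control animals as indistinguishable as the two receptors. In mice breathing dust mite allergen, immune sentinels called dendritic cells do acquire the dye temporarily, possibly by consuming marked cells. In guinea pigs that is only a suspicion, but it would exaggerate the residents' contribution.

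The team should check during the exposure week, in animals receiving allergen. Three or four on day 8 and again on day 11 or 12 make a reasonable screen, alongside saline controls and an exposed animal without dye. Dendritic cells must be identified with markers validated for the species, since other white cells can stay unmarked while they turn red. Macrophages within the lung tissue may take up dye as well as those in the air spaces, so the team should measure both at the outset and judge later labeling against those values.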